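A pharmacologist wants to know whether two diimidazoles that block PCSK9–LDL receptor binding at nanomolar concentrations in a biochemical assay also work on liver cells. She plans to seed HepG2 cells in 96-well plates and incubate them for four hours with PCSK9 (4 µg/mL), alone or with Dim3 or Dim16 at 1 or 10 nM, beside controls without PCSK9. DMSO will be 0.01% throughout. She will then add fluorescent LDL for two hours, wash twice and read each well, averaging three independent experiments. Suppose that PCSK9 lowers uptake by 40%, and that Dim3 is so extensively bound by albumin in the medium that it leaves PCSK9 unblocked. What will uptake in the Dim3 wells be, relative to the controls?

Let's set uptake without PCSK9 at 100%. PCSK9 binds LDL receptors and sends them for degradation, which brings uptake down to 60%. Now we add Dim3. Only free compound can block that interaction, and we are told that albumin holds so much of it that PCSK9 remains unblocked. The cells therefore lose receptors just as they do with PCSK9 alone.

Could Dim3 move the reading by another route? We are measuring fluorescence per well, so toxicity or detachment during washing would look like reduced uptake. To take us from 60% to 50%, we would need to lose about a sixth of the cells or their activity. That is unlikely after roughly six hours at 1 or 10 nM, particularly when albumin makes the free concentration lower still. DMSO at 0.01% is negligible and is matched across the wells.

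We might also wonder whether Dim3 adds fluorescence of its own. It would have to rival the labelled LDL at the same wavelengths, despite its nanomolar concentration and two washes that remove the albumin carrying it. That is implausible too.

So we expect the Dim3 wells at both doses to show about 60% of the uptake in the no-PCSK9 controls, indistinguishable from PCSK9 alone. That lack of rescue would reflect too little free compound in this medium, and would be fully compatible with nanomolar potency in the biochemical assay.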